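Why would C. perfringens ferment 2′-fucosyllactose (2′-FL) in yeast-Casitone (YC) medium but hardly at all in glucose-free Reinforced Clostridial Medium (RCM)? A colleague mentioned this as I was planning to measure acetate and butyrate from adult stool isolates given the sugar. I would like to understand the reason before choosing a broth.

The cause hasn't been identified. What is known is that strains stall early in RCM, whereas in YC they consume 2′-FL and yield more organic acids. RCM alone can therefore make a fermenter look inactive.

Should an isolate stay negative in YC, a GH95 fucosidase gene justifies more media mainly if it is intact and comes with predicted secretion or a fucosyllactose transporter, so look for both first.

Run your experiment in YC for 48 h, with and without 1% 2′-FL. Include a blank and a known user, and measure residual sugar alongside the acids.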